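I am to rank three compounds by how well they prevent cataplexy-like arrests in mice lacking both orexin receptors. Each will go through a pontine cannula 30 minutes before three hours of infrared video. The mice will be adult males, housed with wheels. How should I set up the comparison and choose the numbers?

My reference mice will themselves undergo quite a lot. Whenever a control procedure moves the outcome in the direction hoped for from treatment, it spends the range in which treatment could show. Cell biologists meet this when a supposedly harmless control protein kills fragile cells, so that a toxic protein looks mild beside it.

Here the control is surgery plus infusion. If that prevents arrests, all three compounds will tie with vehicle, and I could discard a good one.

The evidence is thin, but this procedure can remove about 95% of arrests, possibly through stress, whereas intraperitoneal saline leaves the usual dozen per three hours. I'll assume 0.6 per vehicle session, enough to reveal a large increase but hardly any prevention.

So I'll first record pilot mice before surgery, after recovery without infusion, and after vehicle. I'll try longer recovery, habituation and remote infusion, all unproven, and begin the ranking only when the measured vehicle count is high enough to support it.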